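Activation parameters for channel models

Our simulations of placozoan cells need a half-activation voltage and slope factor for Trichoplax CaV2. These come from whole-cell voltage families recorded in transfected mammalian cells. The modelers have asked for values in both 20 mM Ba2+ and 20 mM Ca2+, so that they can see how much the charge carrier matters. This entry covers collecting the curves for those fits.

1. Precede every test step with 50 ms at -200 mV. Otherwise, this channel's Ba2+ current dwindles from pulse to pulse, even with 60 s rests at -100 mV. Late points in an ascending family then read low, and the model probably inherits a midpoint that is too negative.
2. Order each sweep as a brief -100 mV baseline, the prepulse, and an immediate test step between -50 and +80 mV. Start with 200 ms steps so that currents can peak.
3. Rest for 30 s at -100 mV, because ordinary inactivation also clears slowly.
4. Keep the waveform identical in both ions so that the fits are comparable. Favor cells with about 100 pA in Ca2+ to limit voltage error in Ba2+.
5. Before fitting, repeat +10 mV steps with and without the prepulse in each ion. Its mechanism is unknown, so confirm that it steadies Ba2+ responses without altering Ca2+ responses. Persistent decay probably has a different source.
6. Monitor leak, since the prepulse strains seals, and fit only stable recordings.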